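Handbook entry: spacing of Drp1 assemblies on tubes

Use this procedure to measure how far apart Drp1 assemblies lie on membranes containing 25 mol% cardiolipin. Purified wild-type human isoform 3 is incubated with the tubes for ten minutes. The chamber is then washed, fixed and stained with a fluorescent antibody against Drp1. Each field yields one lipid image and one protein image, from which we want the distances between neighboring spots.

1. Proceed with the standard analysis, because fluorescence is added after fixation and cannot have altered assembly. Separate binding and GTPase tests are needed when Drp1 carries a dye or GFP during the reaction, where unlabeled protein can conceal its defects. Such defects vary between labs, so check your probe if you switch to live imaging.
2. Trace tubes in the lipid image to exclude spots on bare glass.
3. Set the threshold using a stained chamber without Drp1, since antibodies contribute background.
4. Measure distances along each tube, so that bends do not shorten them.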